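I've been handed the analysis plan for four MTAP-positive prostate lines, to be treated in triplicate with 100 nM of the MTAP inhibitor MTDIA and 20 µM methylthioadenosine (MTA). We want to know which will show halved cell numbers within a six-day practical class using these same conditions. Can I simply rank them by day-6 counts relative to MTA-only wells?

One early endpoint across several lines makes me pause, because a cutoff lumps late responders together with those that never respond. It could well happen here. Prostate lines can show nothing at six days and nanomolar IC50s at twelve, possibly because they first compensate by raising MTAP. Calling one resistant would take about twelve days with MTA.

But the lumping only misleads if the question concerns eventual sensitivity. Mine concerns what students will see by day 6. A line that responds the following week is as unsuitable as one that never does, so no later count could change my answer.

I'll go ahead with six days, refreshing medium and compounds every 48 hours. I'll divide treated counts by each line's MTA-only mean, rank the ratios, and list any at or below 0.5 as suitable for the class.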